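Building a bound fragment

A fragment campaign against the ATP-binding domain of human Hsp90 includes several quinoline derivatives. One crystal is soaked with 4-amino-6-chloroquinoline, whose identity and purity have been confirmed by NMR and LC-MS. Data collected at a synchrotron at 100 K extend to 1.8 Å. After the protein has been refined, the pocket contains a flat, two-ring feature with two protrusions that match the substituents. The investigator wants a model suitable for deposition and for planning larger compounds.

This fragment can be built in the ordinary way, with its connectivity fixed by the known compound. That assumption becomes unsafe for quinoline N-oxides, in which oxygen may pass from nitrogen to a ring carbon, apparently under irradiation. The fragment here contains no oxygen, so that rearrangement is unavailable and there is no reason to refine competing isomers.

1. Generate restraints from the supplied compound. Check that the fused rings are planar, and choose a protonation state appropriate to the buffer and the site. A 4-aminoquinoline is usually protonated on its ring nitrogen near neutral pH.
2. Remove any waters that were placed automatically in the ligand density, and calculate a difference map before adding the fragment. Save this map as evidence of binding.
3. Fit the rings into the flat feature. Put chlorine in the stronger, longer protrusion and the amino group in the smaller one. Confirm that a flipped pose does not explain the density equally well.
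4. Refine the protein and ligand together, then add waters that have clear density and reasonable contacts. Fragments often bind incompletely, so refine one occupancy for the whole molecule if its density is uniformly weak.
5. Examine the local fit. Look for residual difference peaks, strained geometry and clashes, and compare the ligand's B-factors with those of the surrounding side chains. R-free tracks the whole model and says little about so few atoms.
6. Assign hydrogen bonds at the ring nitrogen and amino group from their distances, angles and partners. Note which ring positions face unfilled space, since these are candidates for extending the fragment.
7. Validate the model and deposit the coordinates and structure factors, using the chemical definition of the compound that was soaked in.

Once these routine checks are satisfied, the pose and its contacts can guide the design of larger compounds.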